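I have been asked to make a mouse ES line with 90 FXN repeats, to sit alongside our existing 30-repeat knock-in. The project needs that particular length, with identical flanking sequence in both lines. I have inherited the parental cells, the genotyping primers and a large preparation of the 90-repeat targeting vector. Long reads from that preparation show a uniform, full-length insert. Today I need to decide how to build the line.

Most people would simply target the cells with the longer vector, and here I agree. When such vectors collapse, an integrated FXN tract can instead be lengthened by cutting beside it with wild-type Cas9, since nicking may yield nothing. That route gives rare gains of uncontrolled size, often with flanking indels, and labs report mixed results, so it would need a pilot. My vector is intact and already carries the required length. I will target as usual, then check the tract and both flanks by sequencing the resulting clones.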